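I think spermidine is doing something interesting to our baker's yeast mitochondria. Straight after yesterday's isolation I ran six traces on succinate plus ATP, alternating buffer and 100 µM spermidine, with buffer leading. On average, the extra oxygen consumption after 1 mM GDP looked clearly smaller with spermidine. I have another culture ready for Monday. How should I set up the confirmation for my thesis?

First recalculate without yesterday's leading buffer trace, which could explain the whole difference. A preparation's initial GDP stimulation can be about 2.3-fold, settling to about 1.25-fold for hours afterward, and alternating cannot balance something that happens once.

On Monday, keep an untreated initial trace out of both averages and present it alongside them. Resume 15–30 minutes later with buffer runs until two successive GDP-minus-baseline values agree within your normal error. Then test spermidine against buffer in balanced order, and finish on buffer to confirm that the response stayed level.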